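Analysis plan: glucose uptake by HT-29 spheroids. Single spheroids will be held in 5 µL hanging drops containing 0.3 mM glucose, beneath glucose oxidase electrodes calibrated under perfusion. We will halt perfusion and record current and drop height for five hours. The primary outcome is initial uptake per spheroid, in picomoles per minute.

Because these sensors detect hydrogen peroxide, buildup could mask glucose depletion. We will use direct calibration only if enzyme-free electrodes show little signal and spheroid-free drops read correctly after evaporation correction.

If peroxide is substantial, we will multiply background-subtracted current by V(t)/V0 and fit a·exp(−kP·t) + c·exp(−kt), measuring clearance kP separately in unperfused peroxide solution. Initial uptake will be (k − kE) times the starting glucose amount, where the sensor's own consumption constant is kE ≈ slope/(Faraday's constant × V0). Assays of collected drops will check this still provisional model.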